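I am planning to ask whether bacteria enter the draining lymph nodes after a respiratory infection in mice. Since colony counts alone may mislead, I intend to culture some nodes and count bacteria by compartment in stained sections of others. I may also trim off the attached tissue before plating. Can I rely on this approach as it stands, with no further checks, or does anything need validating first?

Yes, culture establishes viability, and intact bacteria seen in T-cell or B-cell zones establish entry. An empty interior, however, needs a sampling check, and trimming needs its own trial.

Pairing the measurements is the right default. Five days after intranasal Bordetella pertussis infection of young mice, lung-draining nodes can give a hundred or more colonies per mouse with some strains that sections detect only on or around the capsule. Outside that system the discrepancy is a possibility to allow for.

1. Harvest the two sets of nodes on one day from matched animals. If detection depends on a fluorescent reporter, verify it in the colonies you recover. With antiserum, distinguish whole cells from stained debris.
2. Keep imaging nodes at 4°C for 24 hours in 4% paraformaldehyde and another 24 hours in 30% sucrose. Prepare longitudinal cryosections at 10 µm and apply anti-B220, anti-CD3 and DAPI. This preparation works, though it has no demonstrated advantage over others, and it provides no specific capsule or lymphatic marker.
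3. Acquire 40× tiles covering each section. Assign every bacterium to a B-cell zone, a T-cell zone, the capsule or just beneath it, or surrounding tissue.
4. Include several depths and calculate expected sightings as colonies per node × fraction of node volume imaged. For instance, imaging 1% of a node with 100 colonies predicts a single sighting even if all were inside. With an expectation of one or two, section further before believing a negative.
5. Try trimming and rinsing on nodes from roughly three infected animals, keeping the capsule whole. Plate nodes, removed tissue and rinse individually. A large share in the removed material justifies trying routine trimming, with the fractions listed separately. If the nodes keep most colonies, those bacteria may still be at the capsule, so take location from the images.

Go ahead with the paired design, and call the bacteria mainly peripheral only when they are confined to the margins and your sampling passes step 4.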